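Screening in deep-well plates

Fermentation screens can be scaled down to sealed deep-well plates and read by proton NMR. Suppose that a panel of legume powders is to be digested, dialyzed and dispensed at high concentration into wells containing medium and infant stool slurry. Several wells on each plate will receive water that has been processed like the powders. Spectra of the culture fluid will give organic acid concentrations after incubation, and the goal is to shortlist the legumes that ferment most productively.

A shortlist drawn from final spectra alone could reward a legume for acid that its wells held from the beginning. Concentrated digests often give stool cultures unequal starting acids in spite of dialysis. NMR measures the acid present regardless of when it appeared, and subtracting the water wells does not remove a difference specific to one food.

Allow enough volume to take an aliquot from every well as soon as it is inoculated. Work in small groups of wells, spin the aliquots cold straight away, and freeze the supernatants. Quantify initial and final samples identically. For each acid, subtract the well's initial value from its final value, and then subtract the mean change in that plate's water wells. The remainder is a net change, reflecting consumption as well as production.

If the prime suspect, carryover in the digest, is responsible for a high start, a cell-free well of digest and medium will show the same acid peaks. Include a few such wells, record all baselines, and shortlist the legumes with the largest net gains.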